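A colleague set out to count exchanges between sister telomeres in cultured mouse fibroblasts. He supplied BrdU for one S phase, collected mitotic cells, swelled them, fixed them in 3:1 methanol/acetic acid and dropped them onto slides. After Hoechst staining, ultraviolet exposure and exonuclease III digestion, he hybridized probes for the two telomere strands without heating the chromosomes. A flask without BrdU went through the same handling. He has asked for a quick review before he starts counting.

His preparation is the usual one for CO-FISH on cultured cells, and he should go ahead.

Fixation does become a concern when tissue is squashed in aqueous 45% acetic acid/2.2% formaldehyde. A few minutes in that mixture can produce hybridization independent of BrdU, probably because the exonuclease enters at acid-induced breaks in either strand. For such squashes, the remedy is 13% acetic acid/4% formaldehyde for 4–5 minutes.

These fibroblasts, however, were fixed in methanol/acetic acid and dropped. They never met the squash fixative. The warning comes from experience with fly testes and does not show that his established preparation is unsuitable, so there is no reason to remake the slides.

The remaining work is routine.

1. He should look at the slides from the unlabeled flask, using the same exposure settings as for the labeled cells. As in any run of this assay, they should show essentially no telomere signal.
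2. He should code the labeled slides and choose metaphases with distinct sisters and few overlaps, so that each spot can be assigned to one chromatid.
3. He should confirm the normal pattern. At a chromosome end without exchange, one probe marks one sister and the complementary probe marks the other.
4. He should apply a fixed scoring rule, counting an exchange when both probe signals are shared between the sisters at the same end. Ends where only one color is doubled should be recorded separately.
5. He should divide the number of exchanges by the number of scorable ends, keeping the counts for each metaphase and each culture.
6. He should report the frequency along with its variation among independent cultures, because ends within a single cell are not independent replicates.

The review requests no change to his protocol, and he can use the same fixative for his next harvest.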